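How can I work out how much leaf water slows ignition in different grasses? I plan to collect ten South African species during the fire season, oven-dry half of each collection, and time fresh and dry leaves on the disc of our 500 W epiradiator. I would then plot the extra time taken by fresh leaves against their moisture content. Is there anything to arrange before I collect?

**Best answer:** Grass leaves laid on a 500 W epiradiator's disc catch fire at once. That knowledge comes from informal observation, but it matters for your plot: subtracting one near-zero time from another could make water look irrelevant.

Get a measurable delay first by holding the leaves off the surface:

1. Mount 2-mm wire mesh 1 cm over the disc. A thermocouple at the empty mesh should read 370–400 °C, with a vertical airflow of 0.1 m/s.
2. Keep fresh leaves sealed for no more than 48 hours. Dry leaves from the same plant at 70 °C for at least 48 hours.
3. Load 0.2 g in 2-cm lengths, because less may not ignite.
4. Record at 25 frames per second and count from placement to first flame.

You can expect about one to four seconds, varying with species. Fresh leaves average around 40% longer than dry ones, and very wet species take several times as long. Subtract each plant's dry mesh delay from its fresh one, and plot that difference against moisture.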